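Finding out how a DNA nanoparticle enters a cell usually means shutting one entrance with a drug and measuring how much still gets in. But such drugs can also reduce how many particles stick to the surface, for reasons unknown. The entrance then gets credit for a loss that partly occurred outside it.

Neuroscientists meet a related surprise when tracing chloride. A drug that closes chloride channels can make chloride inside a neuron rise, probably because it also shifts the cell's voltage and drives the ion through other routes. The mechanisms differ, but each drug moves the starting point from which its effect is judged.

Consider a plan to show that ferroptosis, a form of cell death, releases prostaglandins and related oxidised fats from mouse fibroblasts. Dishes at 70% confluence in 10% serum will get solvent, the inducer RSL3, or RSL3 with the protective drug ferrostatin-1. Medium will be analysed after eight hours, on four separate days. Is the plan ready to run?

Here too a drug is trusted to do one thing, and no dish shows what it does to the starting point. Healthy fibroblasts release prostaglandins all the time, and ferrostatin-1 can lower that release, possibly by removing peroxides that their synthesis needs. As with the nanoparticles, two reductions would be read as one. Should RSL3 double output while ferrostatin-1 halves it in every cell, an untouched response would appear abolished.

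The plan needs two additions on each day. Give one set of cells ferrostatin-1 alone, and judge rescue against those, checking that their output is still high enough to quantify. If the increase is really blocked, adding RSL3 should make little difference to them, and clearly less, proportionally, than it makes without protection. Then incubate the same medium for eight hours with no cells. Living cells consume oxidised fats from their medium and dying ones stop, so call a substance released only when induced dishes hold more than both the solvent dishes and the cell-free ones.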